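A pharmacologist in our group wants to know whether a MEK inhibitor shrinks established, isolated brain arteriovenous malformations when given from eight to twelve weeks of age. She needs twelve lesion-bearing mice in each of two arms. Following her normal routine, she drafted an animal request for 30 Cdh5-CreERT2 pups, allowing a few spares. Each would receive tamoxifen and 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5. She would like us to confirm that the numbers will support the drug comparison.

The usual approach is to take a small fraction of a gene-delivery dose and add spare animals, but that fraction still starts far too many lesions. At 1×10⁹ GC she should expect nearly 60 per brain and early deaths. She would be testing the drug in selected survivors with widespread disease, and extra pups would not fix that.

She should set the dose first. Mean lesion count is approximately dose/(1.6×10⁷ GC), so 3×10⁷ GC gives about two lesions in mice that reach adulthood. Deliver it retro-orbitally in 10 µL at P5, with 100 µg subcutaneous tamoxifen in the same session. Because the evidence for this scaling is limited and lots differ, she should pilot 1×10⁷, 3×10⁷ and 1×10⁸ GC, recording lesion counts and twelve-week survival.

The animal request then follows. Assuming Poisson counts, about 85% of brains will contain a lesion. With an assumed 80% survival, she needs 24/(0.85 × 0.80), or 36 Cre-positive pups, plus a margin. She should revise that figure after the pilot and survey whole brains when measuring the response.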